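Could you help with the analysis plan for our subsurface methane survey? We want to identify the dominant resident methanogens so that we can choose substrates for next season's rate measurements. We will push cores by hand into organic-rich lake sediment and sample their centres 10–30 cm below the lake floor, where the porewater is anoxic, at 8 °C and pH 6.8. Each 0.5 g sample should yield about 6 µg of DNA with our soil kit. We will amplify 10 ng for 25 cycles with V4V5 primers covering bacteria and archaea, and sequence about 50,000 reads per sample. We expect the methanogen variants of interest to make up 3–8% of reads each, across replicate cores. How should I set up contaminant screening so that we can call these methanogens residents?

Could reagents supply these methanogens? I would worry if template were scarce, but each extraction should yield about 6 µg. Treating read share as a rough proxy for DNA share, a variant at 3% would correspond to 0.03 × 6,000 ng = 180 ng. Even allowing generously for gene copy number and primer bias, that is far beyond trace kit contamination. With 10 ng of template and 25 cycles, PCR reagents should contribute very little either.

Could coring carry them down? Hand coring introduces no drilling fluid, and sampling the centres avoids material smeared along the liner. A little surface mud is unlikely to supply several percent of a rich community across replicate cores.

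What about leakage between samples? It usually moves small numbers of reads from abundant sources, so my dominant methanogens could appear in a blank precisely because they are plentiful in the sediment. Deleting everything found in blanks would risk removing the real residents.

Might I be reading dead cells? DNA alone cannot exclude that, but anoxic, organic-rich sediment at 8 °C and pH 6.8 suits methanogens well. Resident populations are the simplest explanation for such abundance, and next season's rates will test activity.

What would I set up, then? I would use ordinary, light screening, with an extraction blank per batch and a no-template PCR control sequenced alongside the samples. I would inspect these for gross contamination, considering read counts as well as proportions, without automatic subtraction or a genus blacklist. Variants recurring at 3–8% across cores, with only traces in the controls, can be called residents. I expect nearly empty blanks and am highly confident that contamination will not change which methanogens guide your substrate choice.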